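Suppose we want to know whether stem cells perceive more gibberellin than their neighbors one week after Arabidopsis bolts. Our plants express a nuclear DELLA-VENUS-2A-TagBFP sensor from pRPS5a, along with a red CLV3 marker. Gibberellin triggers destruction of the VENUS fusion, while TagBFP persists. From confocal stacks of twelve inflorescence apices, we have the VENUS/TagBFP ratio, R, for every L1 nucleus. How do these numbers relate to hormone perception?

First map the ratio in a matched nondegradable line. The reason follows from writing R(x) = kB(x)S(x), where k is a constant, B is hormone-independent positional bias, and S is the fraction of VENUS escaping degradation.

Reading R directly assumes B is flat. Yet degron-free pRPS5a-driven VENUS-2A-TagBFP dips at the meristem center, mimicking extra stem-cell signaling.

In the control, S = 1, so normalizing each apex to its peripheral median and averaging aligned apices yields B(x). Then R(x)/B(x) = kS(x). This reasoning assumes both lines share the same multiplicative bias, which remains unvalidated.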